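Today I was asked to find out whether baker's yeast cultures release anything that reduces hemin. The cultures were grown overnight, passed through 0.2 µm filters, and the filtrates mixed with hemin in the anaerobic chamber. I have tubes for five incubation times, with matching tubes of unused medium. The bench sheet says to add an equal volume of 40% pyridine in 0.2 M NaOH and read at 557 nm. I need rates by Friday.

Does that reagent need changing? Strong pyridine inflates the ferrous signal when it touches yeast, probably by letting reductants leak out. With pellets, I would extract briefly at 10% and remove the cells before going to 20%. But these samples were filtered before hemin went in, so there are no cells to damage.

I'll follow the sheet, mixing equal volumes with deoxygenated reagent and no ferricyanide. I'll read sealed cuvettes, add dithionite and reread. Then I'll plot 100 × A557 before / A557 after against time and compare slopes with the unused medium.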